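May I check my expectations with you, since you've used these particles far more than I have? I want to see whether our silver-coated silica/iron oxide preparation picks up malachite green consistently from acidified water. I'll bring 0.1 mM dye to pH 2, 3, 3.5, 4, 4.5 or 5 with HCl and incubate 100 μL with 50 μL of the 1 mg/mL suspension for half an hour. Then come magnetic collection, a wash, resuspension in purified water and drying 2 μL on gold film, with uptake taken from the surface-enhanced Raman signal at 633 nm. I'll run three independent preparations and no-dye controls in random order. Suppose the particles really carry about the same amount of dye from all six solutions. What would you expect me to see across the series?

Using Raman intensity as a measure of uptake works best for a chemically stable dye on an unchanging metal surface. It relies on each adsorbed molecule giving the same signal in every sample. Malachite green is a pH indicator and silver is less inert than gold, so both assumptions deserve a look.

In strong acid, the blue-green cation gains a proton and loses much of the absorption that provides resonance at 633 nm. That transition lies mostly below pH 2, however, and adding the suspension dilutes the strongest acid to about pH 2.2. Only a minority of the dye would be affected even there, while formation of the colourless carbinol matters mainly above this range. More importantly, protonation is reversible, and every sample is washed, resuspended in purified water and dried before measurement. A large effect would require substantial acid to survive the wash, which is unlikely if the supernatant is properly removed.

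The particles could retain a longer memory of the acid, through etching or chloride adsorption. The harshest exposure is about 7 mM HCl for half an hour. This is a dilute, non-oxidising acid, and the silica shelters the iron oxide, so substantial loss of silver or magnetic recovery is unlikely. Chloride and dissolved oxygen may modify the silver surface somewhat, most plausibly at pH 2, but there is little reason to expect that to impose a strong trend across all six conditions.

Given equal dye loading, the expected result is an approximately flat series. The same malachite green bands, including those near 1,175 and 1,617 cm⁻¹, should appear at similar intensities from pH 2 to 5, within the scatter between dried spots and preparations, and should be absent from the no-dye controls. The dye is measured in essentially the same state whichever solution it came from.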